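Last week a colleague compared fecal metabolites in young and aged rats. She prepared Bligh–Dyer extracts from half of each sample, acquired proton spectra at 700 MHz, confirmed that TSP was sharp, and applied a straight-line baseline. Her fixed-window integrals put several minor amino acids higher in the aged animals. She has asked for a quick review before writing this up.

Such integrals combine metabolite peaks with whatever broad background survives extraction. That background varies between samples at 1–5 ppm, despite sharp TSP and linear correction, and could create the entire age difference. She should superimpose the spectra and look for fanning between peaks. If it appears, she should remeasure using fecal water passed through prewashed 3 kDa membranes. Failing that, she can subtract a running minimum, initially spanning 175 Hz each way, and re-zero, choosing one span that matches ultrafiltered aliquots from both ages. The claim stands only if it survives neighboring spans and appears in those aliquots.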